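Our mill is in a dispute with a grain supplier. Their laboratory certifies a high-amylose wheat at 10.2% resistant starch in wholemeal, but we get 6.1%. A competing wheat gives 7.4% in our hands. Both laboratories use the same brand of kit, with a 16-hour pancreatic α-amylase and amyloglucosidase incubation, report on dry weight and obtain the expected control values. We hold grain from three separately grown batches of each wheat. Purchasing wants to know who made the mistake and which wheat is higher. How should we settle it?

It is possible that nobody made a mistake. Wheat wholemeal can read up to about twice as high, and perhaps more, merely because the pancreatic α-amylase came from another lot. The stated activity will not predict this, and kit controls can remain almost unchanged.

First, ask both laboratories for the enzyme's own lot number and have them set stock aside. Exchange some, or obtain a second lot if theirs match.

Next, mill all six grain samples in the same way and measure moisture. At one bench, assay every flour with both lots over several runs, sharing all other reagents. Put stored normal and high-amylose reference wholemeals in each run with the kit controls. If an original lot is gone, use two available ones and base the decision on the fresh results.

To address the dispute, calculate ln(result with their lot / result with yours) for each flour in each run. Average across runs, then exponentiate the average and its confidence limits. A factor near 1.7 for the disputed wheat would account for the gap. A factor near 1 would send you looking at milling and handling. Do not rescale other certificates unless the factors agree across flours.

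For purchasing, calculate the ratio between the wheats separately under each lot. This matters most, because one flour can shift much further than another, so even your in-house comparison may depend on your bottle. Call a wheat higher only if both lots support that, and quote both ratios if they differ.

Finally, if you need an explanation, digest starch purified from the same grain with each lot. If the gap disappears, the flour matrix is implicated, though the mechanism is unproven. That starch figure cannot go on a wholemeal certificate.

This effect rests on limited evidence, and the exchange will not reveal which lot gives the true value.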